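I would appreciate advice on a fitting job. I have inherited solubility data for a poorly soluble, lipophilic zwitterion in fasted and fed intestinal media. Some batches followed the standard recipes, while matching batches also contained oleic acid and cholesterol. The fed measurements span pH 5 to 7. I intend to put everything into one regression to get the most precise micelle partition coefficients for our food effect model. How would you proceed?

Split the data by recipe first. The usual equation sees bile salt concentration and ionization but has no lipid term, so pooling averages away real differences. Oleic acid can remove about half the fasted solubility and push fed values up or down depending on pH.

Estimate neutral and ionized coefficients from the standard pair, then independently from the supplemented pair, using fasted pH 6.5 and fed pH 5. Simulate fasting and feeding with each. Lean towards the supplemented set, since standard coefficients can understate the food effect. That preference has thin support, so test it against fasted clinical exposure.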